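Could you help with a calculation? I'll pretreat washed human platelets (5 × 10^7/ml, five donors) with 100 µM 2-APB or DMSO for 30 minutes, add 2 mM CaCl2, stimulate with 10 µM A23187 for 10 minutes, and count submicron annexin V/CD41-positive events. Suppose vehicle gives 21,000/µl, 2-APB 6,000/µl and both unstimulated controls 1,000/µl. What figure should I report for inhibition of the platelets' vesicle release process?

First subtract the unstimulated background, since those events were not produced by the ionophore. Vehicle gives 21,000 − 1,000 = 20,000/µl, and 2-APB gives 6,000 − 1,000 = 5,000/µl. The treated platelets therefore retain a quarter of the response. Using the raw counts would give 71%, which slightly understates the effect.

Could 2-APB have simply hidden vesicles by reducing their annexin V staining? That would require shedding to continue with little phosphatidylserine exposure. Ionophore-driven shedding is closely coupled to lipid scrambling, so a block of scrambling would be expected to reduce release as well, and both groups have ample calcium for annexin binding. The count is a reasonable measure of net release of these vesicles, whichever step the drug acts on.

Calculate the percentage within each donor, then give the mean and confidence interval across the five. On your figures, inhibition is 100 × (1 − 5,000/20,000), so report 75% inhibition of A23187-stimulated release of annexin V/CD41-positive vesicles.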